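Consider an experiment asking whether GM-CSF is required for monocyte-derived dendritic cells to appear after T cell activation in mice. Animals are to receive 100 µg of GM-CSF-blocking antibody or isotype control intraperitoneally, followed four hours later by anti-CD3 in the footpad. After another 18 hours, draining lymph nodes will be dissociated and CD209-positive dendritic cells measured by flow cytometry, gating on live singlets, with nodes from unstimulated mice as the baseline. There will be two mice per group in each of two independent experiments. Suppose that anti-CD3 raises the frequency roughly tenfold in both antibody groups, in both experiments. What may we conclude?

I'll follow the antibody first. A 100 µg dose is about 0.7 nanomoles, much of which leaves the peritoneum within four hours and persists for days. That gives roughly 100 nM or more in blood and probably tens of nanomolar in an inflamed node. Even ten nanograms of GM-CSF is under a picomole, so I doubt that the antibody arrives late or runs out.

Next I follow the cytokine. Could T cells deliver it within tight contacts that the antibody cannot enter? Some might pass that way. To hide a real requirement, though, this protected share would have to sustain essentially the whole tenfold response. Synapses are transient and leaky, the antibody is present before they form, and GM-CSF is a soluble cytokine that antibodies routinely neutralise in vivo. I would expect at least a reduced response if it were needed, so this escape seems unlikely.

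Finally, I follow the cells into the measured frequency. Equal frequencies could conceal different totals if blockade changed node size, and two mice per group cannot resolve a modest contribution. Neither plausibly turns an abolished response into a tenfold rise in both experiments.

I would conclude that GM-CSF is most likely not required for CD209-positive dendritic cells to appear in the draining node within 18 hours of anti-CD3, given an active blocking antibody. This leaves open a smaller effect on their numbers, function or later survival. Receptor-deficient mice would strengthen the claim, but the straightforward reading stands.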